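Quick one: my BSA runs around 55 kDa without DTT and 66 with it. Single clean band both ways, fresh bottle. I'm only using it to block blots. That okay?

Yes, that's normal for BSA, and it's fine for blocking. Its 17 disulphide bonds keep it compact even in SDS, so without DTT it runs faster, at around 55 kDa. Reducing them lets it unfold fully and run at its true 66 kDa.

Use it at 3 to 5% in TBST for an hour at room temperature. Keep the solution in the fridge and replace it after about a week, or sooner if it turns cloudy.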